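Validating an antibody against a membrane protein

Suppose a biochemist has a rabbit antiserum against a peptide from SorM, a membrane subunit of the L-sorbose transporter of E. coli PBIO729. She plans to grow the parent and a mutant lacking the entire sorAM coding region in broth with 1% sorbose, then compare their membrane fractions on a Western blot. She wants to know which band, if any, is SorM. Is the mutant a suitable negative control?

A negative control must lack whatever the assay detects. The sorAM deletion fails that test when an experiment calls for cells that cannot use sorbose, since this mutant still grows on the sugar at 1%. For that purpose one deletes the reductase gene sorE and allows for the sorbose sensitivity that follows.

Here, however, the assay detects a protein. Cells without the sorM coding sequence cannot make SorM, whatever they are feeding on, so the ordinary knockout control is correct. A sorE mutant would retain the gene for the antigen and could not do the job.

The validation proceeds in the usual way.

1. Confirm the deletion by PCR and by sequencing across the junction.
2. Grow both strains in the sorbose broth and harvest them at a similar optical density.
3. Break the cells in cold buffer with protease inhibitors, remove debris at low speed, and collect the membranes by ultracentrifugation.
4. Measure total protein and warm equal amounts gently in SDS sample buffer. Avoid boiling, which can aggregate membrane proteins.
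5. Run the samples side by side with size markers, transfer them, and check loading with a total protein stain.
6. Block the blot, incubate it with antiserum, wash it, and apply the labelled secondary antibody. Prepare a duplicate with secondary antibody alone.
7. Wash again and image the lanes at the same unsaturated exposure.

A band near the expected size that appears in the parent and is absent from the mutant supports recognition of SorM. Since the deletion also removes SorA, take account of that protein's size when assigning the band, remembering that membrane proteins often migrate anomalously. Bands present in both lanes come from something else.

None of these readings requires the mutant to stop consuming sorbose. The biochemist should run the blot with the sorAM deletion as planned.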